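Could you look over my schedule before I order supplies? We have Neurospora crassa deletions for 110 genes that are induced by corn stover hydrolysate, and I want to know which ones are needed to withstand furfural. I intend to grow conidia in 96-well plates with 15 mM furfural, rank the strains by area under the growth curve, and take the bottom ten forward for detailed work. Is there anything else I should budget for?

A normal microplate curve can come from a strain that is plainly furfural-sensitive on solid medium. Nobody knows how common that is, but your ranking would discard such strains unseen, so budget for agar tests of all 110.

First, try wild type at 0, 15, 30 and 60 mM in each format, using the same sugar. Choose one intermediate and one severe concentration, because 15 mM alone may reveal little.

Next, spot equal inocula in independent triplicate, including wild type and furfural-free controls. Follow colony radius for several days, recording the initial pause separately from the subsequent extension rate. Express each treated rate as a fraction of that strain's untreated rate, then divide by the wild-type fraction. Sensitive strains score below one.

Run your microplates alongside, but replace curve area with separate scores for added lag and endpoint inhibition. Advance anything reproducibly worse than the wild-type range on any score, even if that means more than ten strains.

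Finally, check the hits for germination at four and six hours, and complement them in the assay that caught them.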